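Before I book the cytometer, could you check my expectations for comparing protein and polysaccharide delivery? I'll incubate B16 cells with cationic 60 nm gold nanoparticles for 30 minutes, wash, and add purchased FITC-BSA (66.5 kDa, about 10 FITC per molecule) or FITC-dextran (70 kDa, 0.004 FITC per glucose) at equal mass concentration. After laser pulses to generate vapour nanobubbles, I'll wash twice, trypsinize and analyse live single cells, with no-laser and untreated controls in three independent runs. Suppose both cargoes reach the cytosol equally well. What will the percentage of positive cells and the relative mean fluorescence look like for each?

Let's start by counting dyes. A 70 kDa dextran has about 430 glucose units, so it carries about 1.7 fluoresceins, against ten on BSA. Equal masses give nearly equal molarities, so equal delivery puts about six times more dye into the BSA cells. We might therefore expect them to be six times brighter.

But we need the light emitted per dye. On dextran, the fluoresceins are sparse, surrounded by water and largely unquenched. On BSA, ten are crowded onto a protein only several nanometres across, comparable to fluorescein's roughly 5 nm energy transfer distance. Excitation hops between them and is lost at non-emitting pairs, while nearby tryptophan and tyrosine residues quench it further. This is why heavily labelled albumin brightens when proteases cut it up. We need sixfold quenching to cancel the extra dye, and at this loading, roughly tenfold or more is plausible. Cytosolic dilution won't relieve it, because the dyes remain on the same molecule, and prompt analysis leaves little time for digestion.

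We should also consider BSA sticking to cells or entering endosomes. Washing and trypsin remove much of the surface material, acidic endosomes dim fluorescein, and the no-laser controls measure what remains. That could raise the background, but is unlikely to dominate.

So we should expect both cargoes to rise above their controls, with FITC-BSA probably giving lower relative mean fluorescence than dextran despite its extra labels. Its percentage of positive cells will probably be lower too, because weakly loaded cells fall below the gate, although the percentages will converge if both signals are well clear of background. Neither difference would demonstrate poorer protein delivery. The size of the gap depends on the lots, so before booking, let's measure dilute, equal-mass solutions at pH 7.2 with 488 nm excitation and use that ratio to correct the background-subtracted means. It won't correct the percentages, for which a lightly labelled BSA would give a fairer comparison.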